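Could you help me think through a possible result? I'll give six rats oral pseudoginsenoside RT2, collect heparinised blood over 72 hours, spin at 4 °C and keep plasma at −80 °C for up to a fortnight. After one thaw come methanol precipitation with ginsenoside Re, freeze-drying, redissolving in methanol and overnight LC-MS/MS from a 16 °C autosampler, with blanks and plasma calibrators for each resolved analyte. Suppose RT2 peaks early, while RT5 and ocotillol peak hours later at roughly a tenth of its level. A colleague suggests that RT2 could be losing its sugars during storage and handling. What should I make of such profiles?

Your colleague's idea is chemically possible, since removing RT2's outer sugar gives RT5 and removing the remaining glucose gives ocotillol. Consider, though, what an RT2 molecule meets after the blood is drawn. Its glycosidic bonds need strong acid, heat or a suitable glycosidase to break at a useful rate. It spends a short time in near-neutral, chilled plasma, whose esterases do not cleave these bonds, and then a fortnight at −80 °C, where chemistry almost stops. After one thaw, methanol removes most enzymes. Freeze-drying and a night in methanol at 16 °C offer little to attack it.

To explain your metabolite levels, handling would have to convert something like a tenth of the RT2 or more, which is implausible under those conditions. The timing is more telling still. Every tube gets much the same treatment, so conversion would produce the most RT5 and ocotillol in the tubes richest in RT2, and all three would peak together. Your early samples, with much parent and little product, already put a ceiling on that conversion. Sugar loss in the ion source would likewise track RT2, and would appear at its retention time, away from your resolved metabolites.

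In the rat, by contrast, unabsorbed RT2 travels for hours to the caecum and colon, where it sits at 37 °C among bacteria rich in glycosidases. That readily produces a delayed, smaller wave of deglycosylated products.

I would read the profiles as early absorption of RT2 followed by real formation of RT5 and ocotillol in the animal, most likely by gut bacteria, although plasma alone cannot establish the site. The one-tenth ratio is not the fraction converted, because absorption, distribution and clearance differ between the compounds. Plasma spiked with RT2 alone and taken through the same storage and run would document stability for your colleague, and I expect it to show negligible metabolites.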